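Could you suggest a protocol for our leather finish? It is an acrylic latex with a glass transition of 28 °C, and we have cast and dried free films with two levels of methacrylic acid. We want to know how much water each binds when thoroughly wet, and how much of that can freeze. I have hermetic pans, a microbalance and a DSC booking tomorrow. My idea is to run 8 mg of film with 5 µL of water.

Most people would begin as you propose, sealing film and water together and trusting temperature cycles to mix them. That can miss between a sixth and a half of the bound water and leave no freezing bound peak at all, probably because penetration takes days. Move your booking and give the films a week underwater first.

1. Cut pieces of equal thickness and annealing history, and record their dry masses.
2. Submerge them in plenty of deionized water at room temperature for seven days. This step matters most.
3. Blot and weigh extra pieces daily. If they are still gaining at the end, describe your results as seven-day values.
4. Seal each soaked specimen in a tared hermetic pan. Subtract its dry mass from its loaded mass to get total water.
5. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the following cooling scan. On heating, the two freezable populations melt together.
6. Integrate the sharp free-water peak near −20 °C and the bound-water signal around −40 to −50 °C. Your acid comonomer may split the colder signal, so include both parts.
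7. Divide each heat by the crystallization enthalpy to get a mass, and say which value you used. The conventional 334 J/g inflates total bound water, because water releases only about 290 J/g at −20 °C.
8. Subtract free water from total water to get total bound water. Subtract freezing bound water from that to get nonfreezing water. Express everything per gram of dry polymer.

Bound water should roughly follow the uptake you see on the balance. If a finish shows no cold peak, extend its soak before reporting none. The week is based on a narrow range of acrylics, so let your daily weights tell you whether it suits yours, and check any faster preparation against week-soaked pieces.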